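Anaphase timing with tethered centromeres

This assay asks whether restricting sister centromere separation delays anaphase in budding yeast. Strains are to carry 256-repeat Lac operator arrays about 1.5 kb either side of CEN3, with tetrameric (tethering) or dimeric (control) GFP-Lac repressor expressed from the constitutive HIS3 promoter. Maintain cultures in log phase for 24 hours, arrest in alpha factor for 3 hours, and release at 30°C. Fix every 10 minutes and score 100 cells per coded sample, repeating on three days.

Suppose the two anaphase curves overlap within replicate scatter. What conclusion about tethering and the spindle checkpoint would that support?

Let's ask what our curves respond to. They report when cells enter anaphase, and even one unsatisfied kinetochore can hold that up, so tethering a single chromosome is a fair test. With ten-minute samples, we should see a delay of around ten minutes or more, but could miss a few minutes.

Could growth with the tether have selected cells that lost the checkpoint? Suppose, roughly, that such mutants start at one in 100,000 and escape a ten-minute delay in a 90-minute cycle. They gain about 8% per generation, which is only threefold over our 16 or so generations, and about fiftyfold over 50 generations including strain construction. They remain rare. Takeover would require a severe growth defect, which should be apparent as scarce or sickly transformants. We can dismiss this as a likely explanation, and a nocodazole arrest would check it cheaply.

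We would also see overlap if the tetramer never restrained anything. Hundreds of binding sites make that unlikely, but the timing curves cannot establish it, so we should confirm fewer split dots in metaphase than with the dimer.

With that confirmed, we can conclude that restricting sister centromere separation at CEN3 causes no detectable anaphase delay, so normal separation is apparently unnecessary for timely checkpoint satisfaction. This fits a checkpoint that monitors attachment or stretch within the kinetochore. It does not show that tension is irrelevant, because tethered kinetochores can still bear force and the sisters may still separate briefly.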